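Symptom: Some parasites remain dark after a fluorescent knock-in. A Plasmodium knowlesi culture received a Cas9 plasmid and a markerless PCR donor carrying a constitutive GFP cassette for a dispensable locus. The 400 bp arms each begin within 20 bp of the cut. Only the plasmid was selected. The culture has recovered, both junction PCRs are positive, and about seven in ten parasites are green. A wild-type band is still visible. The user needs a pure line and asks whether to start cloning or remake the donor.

Clone from this culture and keep the donor as it is. Remaking it pays off when the arms lie kilobases from the cut, as in a large deletion. At about 5 kb on each side, going from 400 to 800 bp can raise the edited share roughly fourfold. These arms begin beside the cut, where either length gives around three quarters or a little more, so a new transfection would gain almost nothing. The dark parasites and the wild-type band are consistent with the usual minority that escape cutting.

Use the green fraction counted after recovery as p, because earlier fluorescence can come from unintegrated donor. For a 95% chance of at least one edited clone, screen ln(0.05)/ln(1 − p) clones and round up. With p at 0.7, the minimum is three, and six should provide spares. Isolate them by limiting dilution. Accept a clone when it is green, gives both junction products, and no longer gives the wild-type product.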